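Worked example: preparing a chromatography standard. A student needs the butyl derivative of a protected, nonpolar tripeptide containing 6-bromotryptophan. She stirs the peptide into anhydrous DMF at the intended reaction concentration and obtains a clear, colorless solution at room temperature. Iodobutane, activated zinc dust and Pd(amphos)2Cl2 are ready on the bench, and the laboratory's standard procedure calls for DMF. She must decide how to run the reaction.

Low conversion and heavy debromination in these couplings tend to accompany peptides that dissolve poorly in DMF. Such substrates, typically hydrophobic pentapeptides, benefit from a minority share of DMSO. This tripeptide is already fully dissolved at working concentration, so the student should proceed in neat DMF. She degasses the solution and adds it under argon to 4.4 equivalents of zinc, 10 mol% catalyst and four equivalents of iodobutane in DMF. After 24–48 hours of vigorous stirring at 40 °C, she checks the product by LC-MS and purifies it by HPLC.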